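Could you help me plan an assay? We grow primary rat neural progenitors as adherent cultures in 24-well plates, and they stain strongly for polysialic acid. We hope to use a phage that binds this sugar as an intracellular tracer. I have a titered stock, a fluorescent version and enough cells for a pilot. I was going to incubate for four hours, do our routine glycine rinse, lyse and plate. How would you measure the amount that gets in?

I would replace the glycine with receptor competition. Low pH can damage cells yet leave bound phage that you would score as tracer uptake. Proteases are no sure fix, as they inactivate it incompletely.

1. Rinse twice in medium, then displace the phage with 1 mg/mL polysialic acid in fresh medium for three rounds of five minutes (37 °C, 5% CO₂).
2. Give five PBS rinses, trypsinize briefly, collect at 400 × g for four minutes, and rinse twice more.
3. Add 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. Vortex for ten seconds, leave for an hour at room temperature, and vortex again.
4. Always run matching cells without lysis and deduct their titer from the lysate's. If theirs is not much lower, increase the rounds or competitor.

The evidence comes from neuroblastoma cells only, so use your pilot for validation. Progenitors loaded at 4 °C should strip clean, warm-loaded ones should retain only vesicular fluorescence, and your stock should withstand the lysis step. Remember that plaques report only tracer that is still infectious.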